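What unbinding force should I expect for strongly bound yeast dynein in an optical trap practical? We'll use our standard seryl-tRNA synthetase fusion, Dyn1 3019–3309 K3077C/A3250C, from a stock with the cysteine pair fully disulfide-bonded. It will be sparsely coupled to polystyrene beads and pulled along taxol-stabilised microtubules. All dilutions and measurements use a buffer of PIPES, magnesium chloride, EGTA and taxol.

With a stalk fusion, the answer depends on how the helices are aligned, because their register controls the binding domain at the tip. A misplaced junction or an unsecured alignment can make a supposedly strong construct let go early. Starting just four residues sooner, at 3015, gives weak 89:82 behaviour and detachment near 0.7 pN. Even 3019–3309 manages only about 1.1 pN without a cross-link.

Neither applies to your material. Its boundaries give the 85:82 register, the disulfide secures it, and nothing in your buffer will reduce the bond. These are the conditions under which the native-stalk fusion reaches full strong binding, so there is no reason to switch to the stalkless 3097–3220 graft.

Use your stock as usual, and expect individual events to scatter around a typical force of 2–3 pN.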